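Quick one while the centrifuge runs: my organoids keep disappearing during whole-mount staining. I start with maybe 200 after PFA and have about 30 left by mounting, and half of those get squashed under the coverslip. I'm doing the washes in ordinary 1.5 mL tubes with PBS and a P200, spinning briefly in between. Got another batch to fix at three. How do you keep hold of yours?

They are most likely sticking to your tips and tubes, which fixed organoids do readily in plain PBS. Before three, coat the tubes with 1% BSA in PBS for 15 minutes or more, and rinse every tip in it before use. After fixation, wash in PBS with 0.2% BSA and 0.1% Triton X-100, or Tween 20 if you want it gentler. Use a cut or wide-bore P1000 tip for transfers.

The other likely loss is aspiration, because brief spins leave a very loose pellet. Let them settle for five to ten minutes, or spin at 70 to 100 g for three minutes, and leave 50 to 100 µL behind, adding a wash to compensate. Collect the washes in a dish and check under the microscope. Organoids in the dish mean you are aspirating them, while an empty dish points to sticking. If losses continue, stain in a low-attachment 24-well plate under a dissecting scope so you can see what you remove.

To stop the squashing, use a spacer slightly thicker than your largest organoids. An adhesive imaging spacer of about 0.25 mm suits many, and two or three layers of double-sided tape on each side also work. Lower the coverslip without pressing and use a non-hardening mountant, or skip the coverslip and image in a glass-bottom chamber.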